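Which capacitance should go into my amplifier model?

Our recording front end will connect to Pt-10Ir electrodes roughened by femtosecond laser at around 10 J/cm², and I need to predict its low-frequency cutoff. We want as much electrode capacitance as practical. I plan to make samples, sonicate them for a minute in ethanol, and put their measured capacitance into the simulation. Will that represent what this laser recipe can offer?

Best answer: Your value would include a cleaning penalty. That minute of sonication leaves lower capacitance than a dry-ice (CO₂-snow) jet. It also chips away texture in lengths up to about 10 µm, though the electrodes go on looking properly roughened.

Pattern a section, spray it with snow at roughly 30° to the stage, and repeat. The chips are smaller, up to about 4 µm, and short-term shape stability is similar. Prepare your samples and working electrodes this way, and calculate the cutoff from their capacitance.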